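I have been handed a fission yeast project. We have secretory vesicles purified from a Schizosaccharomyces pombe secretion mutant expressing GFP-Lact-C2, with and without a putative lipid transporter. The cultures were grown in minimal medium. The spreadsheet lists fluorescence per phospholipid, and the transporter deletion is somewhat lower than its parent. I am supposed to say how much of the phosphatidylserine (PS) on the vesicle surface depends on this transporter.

A quick percentage of the parent could make a severe loss look mild. Any fluorescence that vesicles carry without PS sits in both numbers, however well probe expression is matched. In budding yeast grown in synthetic medium, it may be roughly two-thirds of the normal signal. That estimate is tentative, and I cannot transfer it to another species.

Above all, then, I need PS-free pombe vesicles. I will delete the PS synthase gene in the same secretion mutant, express the same probe and confirm that PS is absent. All three strains must grow in one ethanolamine-supplemented medium, because background can change with medium.

Provided each gives a clean vesicle peak, I will use fluorescence per phospholipid to calculate (transporter deletion − PS-free) / (parent − PS-free) for every independent preparation. That estimates the fraction remaining, assuming shared background and a linear response.

I will report its uncertainty and test against both controls. If those overlap, I have no answer. I also need total vesicle PS to separate flipping from supply.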